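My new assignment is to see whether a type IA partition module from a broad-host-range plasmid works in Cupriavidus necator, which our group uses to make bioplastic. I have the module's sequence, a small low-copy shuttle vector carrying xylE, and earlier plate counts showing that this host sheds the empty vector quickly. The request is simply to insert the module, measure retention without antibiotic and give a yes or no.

Would I believe a no? On a vector this small, ParB could spread from parS over the replication genes and silence them, and I would wrongly blame the species. Spacer DNA would be a gamble, given that ParB can travel several kilobases.

I need a protein barrier at both ends. My insert will run lac operator, cloning site, full operon with its promoter, parS, cloning site, lac operator. Both operators will be symmetric and high-affinity, with the origin, replication genes, marker and xylE outside them.

The piece I must not forget is lacIq on the backbone. Poorly occupied operators could leave me with the same false negative. I will also keep IPTG out, since it releases LacI.

I cannot assume this works in Cupriavidus, as its support is indirect and confined to E. coli. I will therefore test the vector with and without the module, each with and without lacIq, and check copy number by qPCR. For three cultures apiece, I will record xylE-positive colonies over total colonies on nonselective plates at 0, 20 and 40 generations, verifying by replica plating.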